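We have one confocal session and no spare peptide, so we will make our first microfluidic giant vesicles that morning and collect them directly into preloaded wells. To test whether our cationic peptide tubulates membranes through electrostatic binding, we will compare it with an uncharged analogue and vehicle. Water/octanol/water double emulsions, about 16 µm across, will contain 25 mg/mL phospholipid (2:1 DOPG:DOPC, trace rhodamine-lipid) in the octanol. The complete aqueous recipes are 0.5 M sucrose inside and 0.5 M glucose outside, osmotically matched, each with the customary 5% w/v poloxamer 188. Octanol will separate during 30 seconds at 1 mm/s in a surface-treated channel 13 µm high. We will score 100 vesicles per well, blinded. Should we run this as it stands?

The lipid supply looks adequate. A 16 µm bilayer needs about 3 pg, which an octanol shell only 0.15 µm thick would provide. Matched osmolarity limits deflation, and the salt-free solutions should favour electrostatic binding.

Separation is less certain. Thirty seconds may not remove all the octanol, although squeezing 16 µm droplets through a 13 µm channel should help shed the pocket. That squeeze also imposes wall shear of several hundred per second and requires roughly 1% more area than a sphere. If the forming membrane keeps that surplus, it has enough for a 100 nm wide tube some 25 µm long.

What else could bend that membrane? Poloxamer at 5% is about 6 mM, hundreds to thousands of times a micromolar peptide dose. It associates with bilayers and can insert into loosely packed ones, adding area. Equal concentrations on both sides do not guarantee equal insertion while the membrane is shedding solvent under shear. Bending would at least show up in the vehicle well. The more basic question is whether a membrane exposed to so much surfactant stays whole while the octanol withdraws, since otherwise no well has anything to score. Unevenly distributed poloxamer could set up tension gradients that pull on the newborn bilayer, although that mechanism is unproven.

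No calculation from this recipe says whether it would tear. Only limited experimental evidence indicates that 5% poloxamer without glycerol, as here, sometimes destroys almost the entire batch during separation. Some laboratories nevertheless obtain intact vesicles routinely, and the disagreement is unexplained. A first preparation could fall on either side, and preloading stakes all the peptide on the outcome.

I would not run it as it stands. Several days ahead, make a small batch without peptide, enclosing a soluble dye, and use an ordinary fluorescence microscope to count dye-filled vesicles with a rhodamine outline. Free oil and escaped dye with few vesicles would mean rupture. In that case, try 0.1% w/v poloxamer outside and 0.02% inside, which is a working point from one setup, and count again. Go ahead once the yield comfortably supplies 100 intact vesicles per well.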